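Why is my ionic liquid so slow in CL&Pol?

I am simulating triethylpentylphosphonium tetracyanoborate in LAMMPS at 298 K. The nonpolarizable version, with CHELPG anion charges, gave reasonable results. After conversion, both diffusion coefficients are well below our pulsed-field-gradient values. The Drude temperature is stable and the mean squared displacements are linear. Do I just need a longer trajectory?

More sampling is unlikely to help. Overlay the anion–anion radial distribution functions from your two models. Stronger close contacts in the polarizable one would point to aggregation, which CHELPG charges can cause in this anion, with diffusion around four to seven times too slow. A decent nonpolarizable run does not clear them.

Load the optimized anion's wavefunction into Multiwfn and request atomic dipole moment corrected Hirshfeld (ADCH) charges. Symmetrize them so that q_B + 4q_C + 4q_N = −1, with no charge scaling. Edit the original topology and regenerate the Drudes, making each core–Drude pair total its ADCH value.

Also open your pair coefficient file. Only cation–anion well depths should be scaled. If like-ion pairs are scaled as well, expect ADCH to give an underdense liquid that diffuses ten to twenty times too quickly.

With that scaling confirmed, compare runs differing only in anion charges. The extra contacts should recede, and density and diffusion should approach experiment. That test matters because the remedy has little support beyond certain phosphonium tetracyanoborates at your temperature.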